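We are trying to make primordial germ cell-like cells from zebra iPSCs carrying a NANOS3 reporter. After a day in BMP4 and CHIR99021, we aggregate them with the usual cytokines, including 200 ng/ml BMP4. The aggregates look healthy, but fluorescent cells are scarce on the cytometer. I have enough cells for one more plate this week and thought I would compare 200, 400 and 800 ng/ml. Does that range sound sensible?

Go downward instead, with 0, 15, 50 and 200 ng/ml equally replicated. Specification needs BMP, but your first day may already provide enough, and after BMP4 plus CHIR99021 a further dose can be inhibitory. Leave that first day alone.

Zero could be your best recipe, so never use it to define background. Use undifferentiated and reporter-free cells for that. On day 4, compare percentages and positive cells per aggregate, then verify the winner with germline markers. This advice rests on scant rhinoceros evidence, so confirm it in a second zebra run.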